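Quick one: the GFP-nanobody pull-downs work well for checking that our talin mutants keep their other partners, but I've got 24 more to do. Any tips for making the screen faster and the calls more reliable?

I'd run them in parallel on magnetic nanobody beads, in PCR strips or a 96-well plate, as three batches of eight mutants.

1. Include wild type, GFP alone and, if available, a known binding-defective mutant in every batch.
2. Start with one well of a six-well plate per construct if your current signal allows. Use 200 to 300 µl of lysis buffer and 10 µl of slurry, bind for an hour at 4°C, and wash three times with a multichannel pipette.
3. Read lysate GFP fluorescence on a plate reader and match the bait amounts, topping up with untransfected lysate to keep partner concentrations equal.
4. Probe several partners per membrane using fluorescent secondaries. Divide each signal by recovered full-length bait, since calpain readily cleaves talin, then express it relative to that batch's wild type.
5. Load wild-type eluate at 100%, 50% and 25% to check linearity.

Set your thresholds beforehand, for example retained above 70% and lost below 30%. Screen everything twice from independent transfections, then add a third repeat for borderline mutants and those you'll take forward.

Vinculin, RIAM and actin each bind talin at several sites, so one surviving contact can sustain the pull-down and hide the loss of another. Before calling your shortlisted mutants selective, compare them with wild type in constructs where that partner's other sites are removed or disabled.

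Loss of every partner suggests misfolding, while increased binding may mean relieved autoinhibition. If a weak partner stays noisy, retest it with the relevant talin fragment. Freezing cell pellets lets you finish all the transfections first.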